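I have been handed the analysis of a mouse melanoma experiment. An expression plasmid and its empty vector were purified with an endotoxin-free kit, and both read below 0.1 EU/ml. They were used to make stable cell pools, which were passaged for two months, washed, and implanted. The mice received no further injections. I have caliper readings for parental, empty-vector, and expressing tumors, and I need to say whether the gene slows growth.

Does the quality of the DNA matter here? It would if we had dosed the tumors repeatedly with plasmid grown in bacteria. Kit preparations can contain immunostimulants that the Limulus assay overlooks, enough for an empty vector to delay growth. In that design I would extract both stocks with Triton X-114 before interpreting anything.

But these cells met the preparation two months before implantation. All those medium changes and passages have diluted away whatever accompanied the DNA, and no plasmid stock ever entered a mouse. Repurifying it would answer nothing, so I will do the ordinary analysis.

I will calculate each volume as length times width squared, divided by two, and plot every animal's curve. Then I will fit log volume against time with a mixed model that accounts for repeated readings from each mouse. My main contrast is the growth rate of expressing tumors against empty-vector tumors, reported with a confidence interval. The parental group will show whether vector integration and selection changed growth by themselves.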